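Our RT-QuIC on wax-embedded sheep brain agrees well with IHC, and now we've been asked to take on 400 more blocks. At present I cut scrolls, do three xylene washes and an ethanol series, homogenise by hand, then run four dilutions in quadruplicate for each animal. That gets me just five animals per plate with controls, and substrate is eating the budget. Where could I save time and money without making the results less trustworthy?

The biggest saving is to screen at one dilution and keep the four replicates. That fits 20 animals per plate with your present controls, taking 400 blocks from 80 plates to 20, plus repeats.

Choose the dilution from your existing data, looking for the one that best separates the weakest IHC positives from dozens of fixed negatives. In dewaxed brain, the main risk at 10⁻² to 10⁻³ is sporadic signal in negatives rather than inhibition, though labs differ. If negatives react, recut and retest them before diluting further. Try 10⁻⁴ tissue (1:1,000 of a 10% homogenate) first, but that is a starting point for human brain, so let your sheep data decide. Reanalyse those runs as though you had only that dilution and see whether any calls change. If no single dilution works, use two, which still halves the substrate.

Fix the rules beforehand. I would call none of four negative, and send anything reactive, or negative despite suspicious history or IHC, through the full series. Reactivity confined to 10⁻² or 10⁻³ needs IHC confirmation. If you expect many positives, accept four of four and repeat only the partial results. Retest 5 to 10% of negatives too, and put a weak fixed positive and a fixed negative on every plate.

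For bench time, process batches of 24 and use a bead mill with sealed, single-use tubes. Two xylene washes and two absolute ethanol washes before rehydration may be enough, especially if you trim excess wax first. Compare the shortened preparation with your current one on adjacent scrolls from about 20 known blocks, including weak positives and negatives.

Use one new blade to trim each block's face and another to sample it, and recut suspect samples, since carryover can survive a simple repeat. Avoid pooling, which dilutes weak cases. Reserve one tested substrate lot for the whole job.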